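## Judging embryo viability in ibis eggs

The poultry candling rule reads visible vessels as life, and a blood ring or absent vessels as death. When novices score photographs of ibis eggs, that rule overlooks a strong cue: the air-cell boundary seen from the blunt end. A sharp edge favors a living embryo, while a blurred edge favors death or infertility.

Vessels help identify fertile eggs but add no clear information about viability beyond other features, though that rests on an imprecise estimate. Ibis embryos also die without showing a distinct blood ring on candling, judging from uncontrolled observation.

## A workable routine

Candle daily in darkness with a heat-free lamp, photographing both ends in under 3 minutes. On Days 6–24, give scorers reference images and have them record the air-cell edge, vessels, and the shadow seen from the sharp end. A distinctly edged, uniformly dark shadow also favors life.

Read each cue against age. The air-cell edge sharpens only over Days 7–12, so early blurring does not establish death. Vessels are visible around Days 13–20 and then regress. Stop routine candling after Day 25.

Expect roughly one novice viability call in five or six to be wrong, with poor agreement between scorers. Recandle suspected deaths, looking for arrested growth, shifting shadows and fluid entering the air cell on tilting.

## Why the cues may differ

Shell pigment reduces light transmission, so dark, spotted shells and limited image quality may obscure vessels and blood rings. Timing is another possible explanation: vessels are conspicuous for only part of incubation, and blurring may reflect decay, in which case the air cell could miss fresh deaths. Following several cues over successive days makes sense under either explanation.

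## Limits and a check

These patterns apply to phone photographs of crested ibis eggs. For other species, expert scorers or direct viewing, treat the air-cell edge as a candidate cue of unknown accuracy.

In another species, review dated photographs of eggs that later hatched. At ages when those eggs often lack a sharp edge or visible vessels, do not count that absence as a sign of death.

## The default

Score the air-cell edge together with shadows and vessels, allow for age, and candle again before discarding an egg.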